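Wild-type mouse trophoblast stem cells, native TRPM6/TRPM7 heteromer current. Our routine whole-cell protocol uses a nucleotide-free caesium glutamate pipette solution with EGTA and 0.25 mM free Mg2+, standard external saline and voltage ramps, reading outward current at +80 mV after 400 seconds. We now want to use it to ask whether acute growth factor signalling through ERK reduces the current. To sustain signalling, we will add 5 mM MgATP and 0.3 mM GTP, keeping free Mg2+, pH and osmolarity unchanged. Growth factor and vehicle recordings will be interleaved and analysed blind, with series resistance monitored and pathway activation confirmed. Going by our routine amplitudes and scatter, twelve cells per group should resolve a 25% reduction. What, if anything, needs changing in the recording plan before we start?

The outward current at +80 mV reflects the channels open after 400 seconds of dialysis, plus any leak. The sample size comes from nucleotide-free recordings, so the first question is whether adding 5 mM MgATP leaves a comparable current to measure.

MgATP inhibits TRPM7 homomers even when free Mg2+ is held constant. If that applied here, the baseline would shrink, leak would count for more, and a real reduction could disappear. The presence of TRPM6 helps only if it moves the inhibitory range well beyond 5 mM. A modest shift would leave the proposed concentration strongly inhibitory, and native cells may also contain TRPM7 homomers alongside the heteromers.

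No argument from the protocol gives the size of that shift. It has had to be measured, and the few data available suggest that for endogenous channels in these cells it is only about twofold. The complete resistance associated with overexpression does not carry over, for reasons that remain unresolved. About two thirds of the current is likely to be lost at 5 mM, even with free Mg2+ matched. Both groups would share the loss, so it would not create an effect, but fixed leak and noise would make a real one harder to detect with twelve cells.

Lower MgATP to 2 mM, which should retain most of the current, and keep the GTP and free Mg2+ as planned. Run a short vehicle-only pilot in that solution, reading +80 mV at 400 seconds, and let its mean and variance set the number of cells. Also confirm that ERK still responds with this nucleotide supply, since preserving the channel says nothing about what the pathway requires.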